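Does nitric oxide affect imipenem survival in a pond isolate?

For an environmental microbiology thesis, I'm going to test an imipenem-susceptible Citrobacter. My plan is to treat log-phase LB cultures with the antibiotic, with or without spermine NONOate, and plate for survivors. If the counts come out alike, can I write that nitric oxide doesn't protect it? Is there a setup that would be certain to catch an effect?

You could write only that this dose didn't protect in LB. Before going further, test in minimal glucose medium. In one strain each of E. coli and Salmonella, a dose that does little in rich broth keeps most cells alive there. Broth probably helps cells sustain the proton motive force involved in killing, although NO might instead halt growth more thoroughly in minimal medium.

Grow and treat log-phase cells in both LB with 4% glycerol and E salts with 0.4% glucose. Give each no treatment, 750 µM donor, 12.5 µg/ml imipenem, or both. Count at zero and 2.5 hours, then compare surviving fractions within each medium. Check that imipenem kills, and reduce the donor if it kills by itself. Try 50 µM CCCP in LB, with and without imipenem, as a protection control. If only CCCP protects, verify NO delivery.

Is this certain to catch an effect? No. The pattern isn't established for your Citrobacter, which may be protected in both media or neither. It does cover a known way of missing tolerance in its relatives, so run both and name the media in your thesis.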